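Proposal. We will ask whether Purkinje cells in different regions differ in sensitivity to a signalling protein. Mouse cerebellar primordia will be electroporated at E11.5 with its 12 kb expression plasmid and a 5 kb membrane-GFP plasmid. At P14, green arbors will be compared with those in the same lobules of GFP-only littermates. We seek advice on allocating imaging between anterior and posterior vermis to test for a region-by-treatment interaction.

Review. Many readers will object that lobules mature at different rates, but comparing like lobules answers that.

My concern is that the analysis assumes equal co-delivery everywhere, although the constructs differ greatly in size. A field tends to move small DNA farther through a tissue than large DNA. The thicker the tissue, the more cells may lie within reach of the small one only.

This probably explains why, in neocortex, larger plasmids favour the later-born, superficial neurons that arise from the ventricular surface, while smaller ones also label older, deeper cells. Purkinje cells form a monolayer, so their separation appears across territories. After E11.5 electroporation, the pattern depends on the pair: cells missed by a large Cre plasmid concentrate in the posterior vermis, whose progenitor zone is thicker, yet a large fluorescent reporter can be barely detectable anteriorly while a small one labels both regions. Green cells in one region could therefore more often lack an effective dose of your effector, and that region would look insensitive. Extra imaging would simply strengthen a false interaction.

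Please match mobility before fixing the allocation. Bring the GFP plasmid to about 12 kb in both groups, handle stocks cold, and inspect each uncut for comparable supercoiling. Use equimolar amounts totalling at most about 4 µg/µL, bearing in mind that molarity alone won't correct the bias. Next, pilot two 12 kb fluorescent reporters. The double-labelled fraction should be similar in anterior and posterior vermis within each brain. If it is, divide imaging evenly between the regions and test the interaction with animals as replicates.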